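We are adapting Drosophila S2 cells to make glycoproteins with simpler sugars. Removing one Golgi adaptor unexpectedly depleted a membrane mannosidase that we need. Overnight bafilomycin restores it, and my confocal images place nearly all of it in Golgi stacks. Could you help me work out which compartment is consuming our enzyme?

Images like yours can arise when bafilomycin disables the proton pump shared by lysosomes, endosomes and the Golgi. Cargo apparently stalls in the stacks, even if it would ordinarily be digested in lysosomes. Whether this happens in your fly cells needs testing, so leave that drug out of the following experiment.

1. Grow duplicate parental and adaptor-deficient cultures. Load them with dextran-coated magnetite for 24 hours, followed by a 24-hour chase.
2. Give one culture of each genotype E64d, leupeptin and pepstatin A throughout the chase. This pairing matters because active lysosomes may leave almost no mannosidase to detect.
3. Break the cells without detergent, remove nuclei, and collect lysosomes on a magnetic column. Test for Golgi and endoplasmic reticulum carryover.
4. Blot for intact enzyme and fragments, preferably through a cytosolic epitope, and normalize to a lysosomal membrane protein. Expose the bottom of the blot generously, since it may hold remnants that microscopy missed.

Extra fragments in mutant lysosomes, or extra enzyme revealed by the inhibitors, would support lysosomal disposal. Blank lanes would leave the question open.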